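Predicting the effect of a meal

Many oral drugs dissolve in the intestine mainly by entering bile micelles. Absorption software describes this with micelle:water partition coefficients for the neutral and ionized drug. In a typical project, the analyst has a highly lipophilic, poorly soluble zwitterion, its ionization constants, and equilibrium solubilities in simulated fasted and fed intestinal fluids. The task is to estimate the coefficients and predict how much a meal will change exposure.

A micellar solubility depends on what the micelles contain as well as on how many there are. Oleic acid can remove roughly half of a lipophilic zwitterion's fasted solubility. In fed fluid, added lipids may depress solubility near pH 5 yet increase it near neutrality. Standard FaSSIF and FeSSIF contain no fatty acid, so their coefficients can exaggerate fasted exposure and shrink the predicted food effect. How widely this holds is uncertain, and each drug needs its own comparison.

First, prepare four media by evaporating mixed ethanolic stocks and redispersing in phosphate buffer, using acetate at pH 5.

|Medium|Taurocholate (mM)|Phosphatidylcholine (mM)|Oleic acid (mg/mL)|Cholesterol (mg/mL)|
|---|---|---|---|---|
|Standard fasted|3|0.75|0|0|
|Standard fed|15|3.75|0|0|
|Supplemented fasted|3|0.75|0.53|0.027|
|Supplemented fed|15|3.75|6.5|0.72|

Second, determine fasted solubilities at pH 6.5 and fed solubilities at pH 5, 6.5 and 7. Leave analytical room for a fivefold rise or fall, and note the final pH.

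Third, fit each pair on its own, beginning with fasted pH 6.5 and fed pH 5:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

S0 and Kn are the neutral form's aqueous solubility and coefficient, Si and Ki are those of the ionized form, B is bile salt molarity, and W is 55.6 M. Nothing here represents composition, so a pooled fit forces different media to share one prediction. Examine the residuals, particularly the fasted one, and use the unfitted pH values to locate failures. Vary S0 if it had to be assumed.

Fourth, simulate fasting and feeding with both sets. Prefer the supplemented set pending comparison with fasted clinical exposure, and report both if none exists. Permeability-limited fed absorption cannot discriminate between them.

Finally, compare cell permeability in subsaturated fasted and fed media at equal pH. An increase with micelle content is a reason to consider total drug, instead of free drug, as the driver of absorption.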